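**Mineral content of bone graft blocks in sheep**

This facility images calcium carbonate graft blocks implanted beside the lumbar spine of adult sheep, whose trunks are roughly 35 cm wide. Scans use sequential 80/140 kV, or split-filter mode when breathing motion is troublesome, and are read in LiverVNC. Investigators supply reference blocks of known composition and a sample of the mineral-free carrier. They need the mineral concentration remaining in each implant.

1. **Image the reference blocks and carrier in a sheep-sized phantom and a head-sized one, in both modes.** Surrounding material changes the spectra, so a block scanned bare cannot represent an implant.

2. **Find each dual-energy ratio from the slope of low-energy HU on high-energy HU.** Record which way it moves with diameter. A wider body can give a higher ratio in sequential scans and a lower one in split-filter scans, so any prediction of bias must wait for this measurement.

3. **Deactivate the iodine beam-hardening correction.** This is the critical setting. It applies a size adjustment suited to iodine, whose ratio shifts more than calcium's. At abdominal width, expect it to leave calcium unsubtracted and lose about a fifth of the concentration in sequential scans, which would resemble graft resorption. In split-filter scans it appears to push the working ratio near or past one. Because the calculation divides by that ratio minus one, implants may turn fully white or fully black.

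4. **Enter the sheep-sized slope for the mode used.** The small phantom's slope is wrong for these animals even with the correction off. With it on, the large phantom's slope would include size twice.

5. **Set the basis materials to match the carrier.** Otherwise, some background attenuation may be assigned to mineral.

6. **Build a line of enhancement HU against concentration for each size and mode.** Read implants from the matching line, since a calibration holds only for the settings that produced it.

7. **Check the subtracted references against the plain carrier.** Progressively brighter blocks signal an excessive ratio, and progressively darker ones signal an insufficient ratio. Revisit the slope if either appears. Raising the dose only reduces noise.

8. **Revalidate for every graft formulation.** The expected errors come from narrow phantom evidence, and their direction and size need confirming for your material and scanner.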